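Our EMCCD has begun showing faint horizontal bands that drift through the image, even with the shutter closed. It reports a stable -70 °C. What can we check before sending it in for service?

The likeliest cause is electrical pickup, often from a ground loop or a failing power supply. Interference that isn't synchronized with the readout lands on different rows in each frame, so the bands drift. A steady -70 °C makes a cooling fault unlikely.

Start by saving 100 dark frames at your usual settings, with the camera capped to exclude light leaks. Averaging along each row makes the bands easier to compare. Then take the camera off the microscope, set it on an insulating surface with its vents clear, and connect only power and data. Run it on internal triggering, with the camera and computer sharing one power strip and nearby equipment off.

If the bands vanish, restore things one at a time, starting with anything recently added or moved. Trigger cables, stage controllers, LED drivers and chillers are common sources. Move the offender to another circuit, separate its cables from the camera's, or isolate the trigger line or camera mount. Never disconnect a protective earth.

If they persist, reseat the cables with the power off, replace the data cable, and try a manufacturer-approved power supply, since aging supplies develop ripple. Next, try another computer in another room. If your model allows water cooling, running that way with the fan off will also test for fan interference.

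Check that a software update hasn't changed the readout settings, then compare dark frames at two readout rates and with EM gain off and on. A change in band spacing with readout rate supports periodic interference. Bands of constant amplitude in counts enter after multiplication, so higher EM gain may make them tolerable meanwhile. You can also subtract each row's median, measured in an unilluminated margin.

If the bands survive a different supply, cable, computer and room, the fault is probably internal. Send the manufacturer your raw dark frames, settings and test results, and ask about a loan camera before shipping yours.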